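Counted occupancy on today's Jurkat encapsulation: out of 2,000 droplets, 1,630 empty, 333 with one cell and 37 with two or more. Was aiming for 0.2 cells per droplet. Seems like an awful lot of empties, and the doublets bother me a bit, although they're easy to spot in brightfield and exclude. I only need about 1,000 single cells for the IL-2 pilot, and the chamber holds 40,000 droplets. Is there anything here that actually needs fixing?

Nothing needs fixing. You loaded about 0.20 cells per droplet, and your counts are almost exactly what Poisson statistics predict: 1,637 empty, 327 single and 35 with two or more. The empties are the normal price of random loading, and there's no excess of doublets to suggest clumping.

A full chamber should give you about 6,700 single cells. Imaging 6,000 droplets would yield roughly 1,000, so I'd take 10,000 to 12,000 to allow for dead cells and tracking losses. If you meant 1,000 IL-2 secretors, image the whole chamber, since only a fraction of stimulated Jurkats will respond.

Multiples make up 10% of your occupied droplets, and excluding them in brightfield is all you need to do. Halving the cell density would bring that to about 5%, but would also nearly halve your singles, so it's only worthwhile if you can no longer screen them out. Make the exclusion on the first frame, and keep the empties in your analysis as a built-in background control for the IL-2 threshold.

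Use the same density for the pilot, and resuspend the cells just before loading, because settling in the syringe makes occupancy drift during longer runs.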